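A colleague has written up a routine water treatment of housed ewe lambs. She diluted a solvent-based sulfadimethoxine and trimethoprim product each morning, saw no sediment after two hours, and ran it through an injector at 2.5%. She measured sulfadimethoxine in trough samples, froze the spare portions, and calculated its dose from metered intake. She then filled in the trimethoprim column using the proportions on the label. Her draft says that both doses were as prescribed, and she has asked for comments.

Trough concentrations are what remains after each ingredient has separately passed through the stock tank, injector and pipework. Here both had to stay dissolved at forty times drinking strength. Trimethoprim can fail to get through, probably by precipitating, while sulfadimethoxine arrives in full. Scaling from the label can then overstate it more than tenfold. The solvent and the two-hour inspection offer little reassurance, since the shortfall can precede visible deposits.

The trimethoprim column is therefore unsupported. She should assay it in the frozen portions, provided storage stability can be confirmed, and recalculate the daily dose as the sum of concentration (mg/L) times intake (L/kg) over the intervals. If the samples are unsuitable, the next course needs both drugs measured in stock and several troughs, before renewal and about 1, 4, 8 and 12 hours afterwards.

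Meanwhile, the column should read "not determined", with the nominal dose in a footnote cautioning that much less may have arrived. She should not subtract an assumed loss, because the evidence is sparse and her system may perform better.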